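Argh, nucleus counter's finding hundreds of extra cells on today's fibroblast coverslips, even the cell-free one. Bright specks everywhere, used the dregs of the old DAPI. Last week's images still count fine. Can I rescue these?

Yes, probably. Specks on the cell-free coverslip point to precipitate or debris from the old DAPI, and these are usually much smaller than fibroblast nuclei, so you can filter them out.

On copies of the images, measure a few of the smallest real nuclei and set the counter's minimum area to about half that, often 30 to 50 µm². If bright specks distort the automatic threshold, first run ImageJ's Remove Outliers with a radius slightly larger than a speck. Adding a minimum circularity of about 0.5 helps with irregular clumps. The blank should then count close to zero, and five or so fields should agree with hand counts. Apply the same settings to everything you're comparing, including last week's images.

If clumps overlap nuclei in size, count by hand, or soak off coverslips in non-hardening mountant, wash three times in PBS and remount. Don't trust the speckled images for DAPI intensity or micronucleus scoring.

For the next run, make fresh DAPI at about 0.5 to 1 µg/mL, spinning the stock first, and try it on a blank coverslip. If specks persist, test the PBS and mountant separately, and check the culture medium for contamination if your blank sat in it.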